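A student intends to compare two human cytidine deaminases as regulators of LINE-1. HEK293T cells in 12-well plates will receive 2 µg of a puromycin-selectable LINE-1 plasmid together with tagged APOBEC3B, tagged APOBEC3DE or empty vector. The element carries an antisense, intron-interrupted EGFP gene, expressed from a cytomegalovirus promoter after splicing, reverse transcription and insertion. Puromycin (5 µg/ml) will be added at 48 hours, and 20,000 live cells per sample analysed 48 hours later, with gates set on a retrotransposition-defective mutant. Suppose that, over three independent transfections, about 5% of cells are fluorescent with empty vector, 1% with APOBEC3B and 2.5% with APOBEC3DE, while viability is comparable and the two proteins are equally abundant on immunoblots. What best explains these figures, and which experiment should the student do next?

A green cell requires the plasmid to enter and be transcribed, the RNA to be spliced and copied into the genome, and the inserted EGFP to be expressed. The cell must then survive to be counted. A loss anywhere along that route lowers the score.

At the start, a deaminase might damage the incoming plasmid or reduce its expression. However, the same plasmid supplies puromycin resistance, so cells that lose it are largely removed from the denominator. Comparable viability after selection argues against both wholesale plasmid loss and toxicity, although it would miss a modest change in expression.

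At the other end, the proteins might suppress the cytomegalovirus promoter or EGFP itself. To explain the figures, this would have to hide 80% of positive cells with APOBEC3B and half with APOBEC3DE. The readout counts cells above a gate, and this promoter is strong in HEK293T, so modest dimming would leave most still positive. These enzymes act on single-stranded nucleic acid and are not general transcriptional repressors, making such extensive silencing unlikely. The exposed cDNA is a more plausible target, but its destruction would be real restriction. Edited copies that integrate without fluorescing could exaggerate the effect, though this too would reflect an attack on the retrotransposition intermediate.

The best explanation is therefore that both proteins restrict LINE-1, APOBEC3B by about fivefold and APOBEC3DE by about twofold. With equal abundance measured through the same tag, APOBEC3B is the stronger inhibitor under these conditions.

The next experiment should ask whether restriction requires deamination, comparing each wild-type protein with its catalytic glutamate mutants at matched expression. Retained inhibition would indicate a deaminase-independent mechanism, whereas restored fluorescence would implicate catalysis. Quantifying and sequencing spliced EGFP DNA from those samples would distinguish fewer copies from edited ones, and an ordinary EGFP plasmid can run alongside as an inexpensive specificity control.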